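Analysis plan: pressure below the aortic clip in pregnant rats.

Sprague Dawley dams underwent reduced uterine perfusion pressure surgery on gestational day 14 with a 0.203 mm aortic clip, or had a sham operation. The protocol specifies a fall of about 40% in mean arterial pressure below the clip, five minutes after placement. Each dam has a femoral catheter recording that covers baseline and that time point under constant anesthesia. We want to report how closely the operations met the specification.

The usual approach is to fit the customary clip and describe its effect as a percentage fall in perfusion, which misleads when readers take that figure to mean aortic flow. A gap of 0.20–0.23 mm is almost occlusive at placement, and even its wide end takes away around 85% of flow. A protocol seeking an immediate flow loss of 35–40% would need to begin near 0.43 mm and be calibrated with a flow probe.

Our specification, however, concerns pressure, and pressure was recorded below the clip at the specified time. No quantity is standing in for another, so the ordinary analysis applies and the clip needs no resizing.

For each dam, we will calculate 100 × (1 − pressure at five minutes / baseline pressure). We will plot the individual values, give the mean and 95% confidence interval for each group, and compare the clipped group with the 40% specification. Shams will show any drift due to anesthesia and handling. The result will be labeled as the acute reduction in distal arterial pressure.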